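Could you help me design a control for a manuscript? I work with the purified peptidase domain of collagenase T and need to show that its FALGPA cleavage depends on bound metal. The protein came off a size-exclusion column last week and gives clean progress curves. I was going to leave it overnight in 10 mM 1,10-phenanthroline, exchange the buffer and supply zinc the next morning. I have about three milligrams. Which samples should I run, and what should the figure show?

The change that matters most is to replace phenanthroline with EDTA. Your overnight treatment is likely to eliminate around half the activity for good. Zinc would not bring it back, even with calcium, and readers might wrongly conclude that zinc is unimportant. Inactivation by EDTA can be reversed, provided you return both ions.

Experience differs among labs, so spend a little protein checking both chelators in the scheme below. Keep whichever gives better recovery against the fully supplemented mock.

On the first evening, put one portion in 10 mM EDTA at 4 °C and prepare a chelator-free mock. Next morning, desalt them into 250 mM Tricine, 400 mM NaCl, pH 8.2, with no metals added. Adjust to 0.1 mg/ml and split each four ways: no addition, 10 µM ZnCl₂, 10 mM CaCl₂, and both salts. Allow 30 minutes at 4 °C. Tricine binds zinc, so titrate the dose afresh if you use another buffer.

Read cleavage at 345 nm and 25 °C with about 10 µg/ml enzyme, keeping each sample's metals in its assay buffer. Also run stripped enzyme with 1 mM EDTA in the cuvette. Cover about 0.03 to 3.5 mM FALGPA, repeat your triplicates independently, and fit v = Vmax[S]/(Km + [S]).

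Plot Vmax as a percentage of the mock given both metals. Your column may already have halved the activity, so the plain mock would flatter the rescue.

Look for a rise of around fourfold with the pair, little with either ion alone, and a fairly steady Km. The stripped bar will stand well above zero, possibly because some molecules close around their metals. Use the cuvette containing EDTA as your floor instead of stripping again. In the legend, limit the claim to the isolated domain acting on FALGPA after overnight treatment.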